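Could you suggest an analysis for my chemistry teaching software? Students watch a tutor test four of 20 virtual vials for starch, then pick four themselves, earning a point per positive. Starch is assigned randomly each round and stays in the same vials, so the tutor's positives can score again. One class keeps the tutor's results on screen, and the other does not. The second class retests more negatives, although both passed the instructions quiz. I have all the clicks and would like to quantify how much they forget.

Find out who is retesting those negatives before calling it forgetting. Clearing the screen can lead a minority to duplicate the tutor's whole selection, even after passing a quiz. They have retained every position, yet they pull the class average down.

Check that both classes saw comparable demonstrations, then plot each student's skipped positives (M) against retested negatives (F). Among rounds where the tutor got at least one negative, count exact four-vial matches. Call students habitual copiers if they match on half or more, and try neighbouring cutoffs. Do likewise for total avoidance, using rounds with at least one positive. Compare how common each type is in the two classes.

Accidental matches are rare. Someone recalling two positives and guessing the other two vials matches once in 153 rounds.

Next, calculate expected points lost, (1−p)M + pF, where p is the chance that an untested vial contains starch. Describe the class gap with and without copiers. If it mostly closes, report it as concentrated in that subgroup, and ask those students what they were aiming for.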